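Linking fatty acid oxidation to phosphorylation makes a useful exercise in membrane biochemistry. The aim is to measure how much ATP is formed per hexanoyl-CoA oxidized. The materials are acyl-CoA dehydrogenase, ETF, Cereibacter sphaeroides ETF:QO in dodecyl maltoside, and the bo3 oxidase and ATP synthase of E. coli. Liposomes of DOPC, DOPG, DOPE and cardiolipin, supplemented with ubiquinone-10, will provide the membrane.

A quick assembly would wrongly suggest that this pathway cannot make ATP. Added to finished vesicles, ETF:QO carries electrons but impairs phosphorylation at roughly 0.5 µM and above, although the NADH dehydrogenase NDH-2 works that way at 1 µM.

Co-reconstitute it instead. Incubate 400 µL of 10 mg/mL liposomes with 0.5% sodium cholate on ice for 10 minutes. Add ATP synthase (207 µg), then oxidase (35 µg), then ETF:QO (119 µg). Hold in 500 µL at 4 °C for 15 minutes. Desalt cold, centrifuge for an hour at 100,000 × g, and resuspend in 200 µL for assay.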